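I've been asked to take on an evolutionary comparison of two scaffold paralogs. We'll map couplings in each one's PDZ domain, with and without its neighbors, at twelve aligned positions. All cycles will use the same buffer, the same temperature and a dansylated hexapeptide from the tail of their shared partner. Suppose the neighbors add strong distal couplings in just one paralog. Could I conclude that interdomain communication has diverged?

The comparison looks well controlled, but it views both proteins through one pared-down, dye-bearing ligand. Holding a ligand constant doesn't remove its contribution. Each coupling comes from a particular combination of protein, peptide and label, and the peptide's share needn't cancel on subtraction.

So the paralogs might differ mainly in how they accommodate this hexamer. I could end up writing an evolutionary history for a contrast that disappears with more of the tail present. Isolated and multidomain maps can converge with a longer peptide of much the same affinity, even losing couplings seen at two ligand positions. With no known mechanism and little evidence on generality, I can't guess which paralog might be affected.

On the planned data, then, I could claim a difference only between their dansyl-hexapeptide complexes. The longer ligand belongs in the main experiment. I'll add a native fifteen-residue tail and repeat the distinguishing cycles, along with some near-zero ones, in all four constructs. For each paralog and length, I'll calculate multidomain minus isolated coupling and propagate the errors. I'll argue for divergence in the neighbors' influence only where the contrast holds with both peptides.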